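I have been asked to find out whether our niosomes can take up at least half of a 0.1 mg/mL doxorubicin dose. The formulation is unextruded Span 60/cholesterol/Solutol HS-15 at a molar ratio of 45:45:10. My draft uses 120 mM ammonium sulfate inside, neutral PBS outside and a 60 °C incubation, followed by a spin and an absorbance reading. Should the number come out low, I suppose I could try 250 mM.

Entrapment in these vesicles depends strongly on loading temperature and outside buffer together. Hot PBS gives about a fifth, while room-temperature Tris at pH 9 gives over half, so my draft would fail a formulation that can meet the target. Heat probably makes the membrane leak away its gradient. I should expect nothing from raising the ammonium sulfate to 250 mM.

Instead I'll exchange into 0.1 M Tris, pH 9.0, add one volume of 1 mg/mL drug in saline to nine of vesicles, and wait an hour without heating. After pelleting at 4 °C, I'll compare supernatant with reserved suspension at 482 nm, equally diluted in 1:1 isopropanol and Tris against matched standards. My percentage is 100 × (1 − supernatant/total).

The roughly twofold advantage of Tris over PBS could owe much to bound or precipitated drug, since about a third of the dose registers even without a gradient. I will judge the target on the room-temperature Tris value and report no-gradient and vesicle-free controls next to it.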